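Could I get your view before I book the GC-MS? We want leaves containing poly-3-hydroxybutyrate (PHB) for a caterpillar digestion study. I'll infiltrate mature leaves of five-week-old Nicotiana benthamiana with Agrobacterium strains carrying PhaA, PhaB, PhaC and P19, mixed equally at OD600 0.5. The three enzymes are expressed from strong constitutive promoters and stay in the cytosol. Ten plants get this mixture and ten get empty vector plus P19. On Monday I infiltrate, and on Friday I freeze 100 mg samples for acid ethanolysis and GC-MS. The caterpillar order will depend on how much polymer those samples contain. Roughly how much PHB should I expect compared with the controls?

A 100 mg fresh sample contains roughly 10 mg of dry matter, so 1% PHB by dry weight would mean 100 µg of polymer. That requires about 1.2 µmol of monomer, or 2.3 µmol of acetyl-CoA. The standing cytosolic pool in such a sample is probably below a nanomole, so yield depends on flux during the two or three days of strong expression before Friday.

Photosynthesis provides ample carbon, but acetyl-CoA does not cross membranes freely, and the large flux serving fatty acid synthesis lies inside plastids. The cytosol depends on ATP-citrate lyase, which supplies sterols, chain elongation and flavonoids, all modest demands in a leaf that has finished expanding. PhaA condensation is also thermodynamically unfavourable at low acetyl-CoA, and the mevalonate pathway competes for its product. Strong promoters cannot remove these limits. These limits imply slow synthesis, but they do not establish that anything measurable will exist by Friday, or that the pathway could never yield more. Is the harvest simply too soon? A stable polymer keeps accumulating while any enzyme remains active, so its best sampling date can fall well after peak expression. Transient expression also fades after about a week, which makes renewing it sensible.

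No estimate of pool sizes can fix the date. The guidance here is empirical and rather sparse: leaves tend to show no cytosolic PHB through day 5, whereas a second infiltration and roughly another week can make it quantifiable. Whether both are necessary is unknown. Comparing a few day 4 samples with later ones would reveal the delay.

Expect essentially no difference from controls on day 4, with PHB probably undetectable even if all three enzymes are active. Repeat the infiltration of both groups on day 5 using fresh cultures, and schedule sampling and GC-MS for day 13. Base the caterpillar order on that measurement, since an early blank risks condemning a working pathway.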